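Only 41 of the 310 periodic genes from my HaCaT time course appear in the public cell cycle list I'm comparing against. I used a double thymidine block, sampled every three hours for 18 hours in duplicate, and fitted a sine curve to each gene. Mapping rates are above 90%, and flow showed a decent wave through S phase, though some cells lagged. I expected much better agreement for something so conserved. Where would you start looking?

I'd start with the sine fit. HaCaT cells usually take around 22 to 24 hours per cycle, so your seven time points probably cover less than one. Over that window, almost any smooth trend fits a sine, including recovery from thymidine and the response to fresh medium.

Plot the 310 as a heatmap ordered by peak time, marking the 41 shared genes. If the others mostly drift steadily or change only in the first three hours, suspect recovery, especially if they include stress or serum response genes.

Then check known markers. CCNE2 and PCNA should be high early, with CCNB1, PLK1 and CDC20 peaking around 9 to 12 hours. If so, the experiment worked, and the laggards mostly cost you amplitude. If not, check sample labels against the flow data. Refit with the period fixed near your measured cycle length, requiring improvement over a linear trend, replicate agreement and an FDR below 0.05.

Also match gene identifiers and test enrichment among expressed genes only. Published lists agree only modestly with each other, and 41 would be excellent against a list of 100, but about chance against 1,500.

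If it remains ambiguous, extend to 36 to 48 hours with an unsynchronized control given the same washes, or test your best candidates by qPCR after palbociclib release.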